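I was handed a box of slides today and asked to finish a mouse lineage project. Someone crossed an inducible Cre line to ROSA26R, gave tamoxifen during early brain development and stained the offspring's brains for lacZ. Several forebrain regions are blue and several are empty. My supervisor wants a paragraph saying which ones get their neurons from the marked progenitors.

I can't equate empty with unsupplied. Was Cre active early and strongly enough? I'll settle that first by examining progenitors and comparing successive injection days, since ROSA26R covers most adult forebrain neurons when the driver suits.

Could the reporter itself miss some? Labs get different answers. The hints from Fgf8-CreER and Fgf17-CreER lineages are qualitative and unexplained, so I need my own comparison. Wherever absence matters, I'll add a matched Tau-lox-STOP-lox-mGFP-IRES-nLacZ cross and look for extra neurons, remembering that it won't show progenitors. Until then, my paragraph says "none detected."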